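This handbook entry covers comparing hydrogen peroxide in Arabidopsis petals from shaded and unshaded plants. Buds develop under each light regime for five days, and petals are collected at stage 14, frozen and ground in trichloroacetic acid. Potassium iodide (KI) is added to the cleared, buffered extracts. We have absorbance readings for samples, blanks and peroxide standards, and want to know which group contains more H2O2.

1. Check when KI was added. Repeatedly dosing living buds can raise petal superoxide while lowering H2O2, although results vary between labs, so such experiments need checking with stains for both. Here KI meets only acid extract, where no living cells remain to respond. Proceed as usual.
2. Subtract each extract's blank, because extracts can absorb light themselves.
3. Convert absorbance to H2O2 with the standard curve, because peroxide oxidizes iodide to a colored product.
4. Divide by fresh mass to allow for unequal samples, then compare the groups.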